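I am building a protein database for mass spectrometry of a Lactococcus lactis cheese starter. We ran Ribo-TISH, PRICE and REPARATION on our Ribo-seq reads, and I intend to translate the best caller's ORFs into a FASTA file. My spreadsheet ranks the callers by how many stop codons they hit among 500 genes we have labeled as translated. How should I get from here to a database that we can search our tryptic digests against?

A database chosen from that ranking could be full of C-terminal scraps, leaving peptides from the rest of each protein unidentifiable. Ribo-TISH and PRICE often predict short ORFs inside bacterial genes. Any that are in frame hit the gene's stop, so your spreadsheet values them as highly as complete proteins.

Redo the ranking first, using coding coordinates:

`bedtools intersect -u -s -f 0.7 -r -a known.bed -b candidate.bed | wc -l`

This demands that a gene and one same-strand ORF each cover 70% of the other. Divide by 500, then obtain the same fraction at 0.01 and 0.9. The 70% level is a practical choice, and the other two show how much your decision depends on it. Where a caller does well only at 0.01, look at the lost genes in a browser to confirm truncation.

Because you will translate these ORFs, also require each matched pair to share a stop, which checks frame. If you have untranslated labels, check how many remain unmatched.

Then export proteins from a caller that holds up at 70%, and add your usual contaminants and decoys. Treat the predicted N-termini as provisional.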